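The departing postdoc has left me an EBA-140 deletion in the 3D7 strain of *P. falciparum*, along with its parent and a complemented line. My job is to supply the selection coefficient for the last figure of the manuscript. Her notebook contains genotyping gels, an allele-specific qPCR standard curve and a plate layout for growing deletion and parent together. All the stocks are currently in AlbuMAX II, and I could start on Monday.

Before filling that plate, I need human serum. Losing EBA-140 can look almost neutral in AlbuMAX while being very costly in serum, so her layout could give me a precise number that misses most of the phenotype. That expectation rests on little evidence, which is another reason to measure it in our line.

Monday therefore becomes the start of adaptation. Each line will spend four days separately in 0.5% AlbuMAX II and in 10% non-immune, blood-group-matched serum, made from one RPMI base. I will add a half-and-half arm, since an intermediate cost there would point to the supplement.

On Friday I can mix synchronized rings equally with the parent in triplicate, running all arms together on one donor's cells. The complemented line gets the same treatment. I will sample immediately and every cycle through the eighth, because the serum wells might become uninformative early.

For quantifiable deletion fractions p, each well's coefficient is minus the slope of ln[p/(1−p)] against cycle. The figure will show every medium and the cycle-by-medium test, once I have repeated it with different serum and erythrocytes.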